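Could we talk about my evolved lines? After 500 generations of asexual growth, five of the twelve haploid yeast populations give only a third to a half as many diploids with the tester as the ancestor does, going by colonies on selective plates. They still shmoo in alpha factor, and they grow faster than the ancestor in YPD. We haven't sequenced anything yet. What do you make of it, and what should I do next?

My best bet is that those five populations contain sterile mutants alongside normal cells. Losing pheromone signaling saves a growth cost, so such mutants often spread during asexual evolution, and the remaining fertile cells would still shmoo. The alternatives are a partial defect in every cell, or an assay effect from different growth phase, clumping or parental ratios.

1. Repeat the mating with counted log phase cells, a tenfold tester excess and about four hours on filters, beside the ancestor. Express diploids per viable evolved cell. If the gap disappears, it was the assay.
2. Meanwhile, test about 48 colonies per population by replica mating and for arrest on alpha factor. A mixture of sterile and normal clones supports my guess, whereas uniformly weak maters that arrest suggest impaired pheromone production, agglutination or fusion. If those form zygotes at the normal rate under the microscope, check nuclear fusion and outgrowth, since a colony needs both.
3. Check ploidy by flow cytometry. Evolving haploids often become diploids that retain their mating type and still shmoo, which complicates later crosses.
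4. Sequence a couple of affected clones and a normal one per population, plus the ancestor. In steriles, look first at STE4, STE5, STE7, STE11 and STE12.

Faster growth is expected after 500 generations anyway, so linking it to poor mating requires reconstructing the mutation in the ancestor and competing them. Freeze the populations now, and use any earlier samples to date the change.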